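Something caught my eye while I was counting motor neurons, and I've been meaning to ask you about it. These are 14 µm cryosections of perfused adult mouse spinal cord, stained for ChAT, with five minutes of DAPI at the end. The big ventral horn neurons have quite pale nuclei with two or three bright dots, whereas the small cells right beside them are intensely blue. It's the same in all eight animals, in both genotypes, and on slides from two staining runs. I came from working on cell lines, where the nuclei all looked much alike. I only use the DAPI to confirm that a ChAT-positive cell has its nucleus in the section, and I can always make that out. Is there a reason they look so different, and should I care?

This is normal, and it doesn't affect your counts. Motor neurons have the same amount of DNA as their neighbors, but it is spread through a much larger nucleus as open, actively transcribed chromatin, so the DAPI looks pale. The small cells are mostly glia, whose compact nuclei concentrate the signal.

The bright dots are chromocenters, clumps of AT-rich heterochromatin that bind DAPI strongly. They are especially prominent in mouse, and in motor neurons they often sit against the nucleolus, which appears as a dark hole. Your cell lines looked uniform because each was a single cell type.

Carry on as you are. If you ever automate the counting, segment on ChAT, since a DAPI threshold set on glia will miss those pale nuclei.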